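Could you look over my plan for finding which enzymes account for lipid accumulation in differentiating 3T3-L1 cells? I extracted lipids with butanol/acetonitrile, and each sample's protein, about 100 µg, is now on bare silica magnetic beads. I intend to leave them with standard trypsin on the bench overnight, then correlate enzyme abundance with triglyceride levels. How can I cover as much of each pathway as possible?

Change the digest first, because undetected enzymes cannot enter your correlations. Expect roughly a quarter more proteins from these beads with heat-stable rapid trypsin. Add 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide, then 10 µg of enzyme. Shake at 1,000 rpm for 40 minutes at 60 °C, then acidify and desalt the supernatant.

Your overnight plan may give fewer missed cleavages, but that statistic overlooks protein still on the beads. Evidence across cell types is lacking, so compare identifications using about four matched replicates each way.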